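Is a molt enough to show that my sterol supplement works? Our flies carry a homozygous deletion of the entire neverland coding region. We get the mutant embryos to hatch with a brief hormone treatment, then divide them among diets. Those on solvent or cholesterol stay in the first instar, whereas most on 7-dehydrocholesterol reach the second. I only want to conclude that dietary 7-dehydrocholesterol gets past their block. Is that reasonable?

Yes, it is. A single molt misleads when a weakened pathway retains some activity, as after RNAi, because extra substrate can then squeeze out enough hormone without bypassing anything. Your animals lack the whole coding region, so there is no residual Neverland for added substrate to push harder.

Compare the second-instar fractions with solvent across replicate vials, and report that 7-dehydrocholesterol enters beyond the missing reaction. The solvent group controls for carryover from the hatching treatment, and the failure of cholesterol fits your reading. You need no later endpoint for that claim.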